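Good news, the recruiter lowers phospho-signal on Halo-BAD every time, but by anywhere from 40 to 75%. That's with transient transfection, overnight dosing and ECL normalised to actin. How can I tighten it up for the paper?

First check that the drop is dephosphorylation, since chloroalkane recruiters can deplete some Halo fusions. Normalise phospho-BAD to total Halo-BAD on the same membrane, ideally by two-colour fluorescence, and plot total over actin separately. Actin alone can't correct for transfection differences or BAD loss, and ECL saturates easily, so check linearity with a lysate dilution series. Rerunning leftover lysates may tighten the data you already have.

Next, transfect one pool and split it into vehicle and compound wells. Keep plasmid ratio, density, dosing time and the last medium change fixed, since fresh serum drives BAD phosphorylation. Try 4 to 6 hours of dosing, and lyse cold with phosphatase inhibitors. Include dead-phosphatase and recruiting-tag-only controls, where phospho over total should hold. If BAD fades without dephosphorylation, try bromoTAG and dTAG with non-covalent BDPIC.

If the spread persists, make a stable inducible line, as BAD overexpression can kill cells. For the paper, plot at least three or four independent experiments individually, each against its own vehicle, with the mean and confidence interval.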